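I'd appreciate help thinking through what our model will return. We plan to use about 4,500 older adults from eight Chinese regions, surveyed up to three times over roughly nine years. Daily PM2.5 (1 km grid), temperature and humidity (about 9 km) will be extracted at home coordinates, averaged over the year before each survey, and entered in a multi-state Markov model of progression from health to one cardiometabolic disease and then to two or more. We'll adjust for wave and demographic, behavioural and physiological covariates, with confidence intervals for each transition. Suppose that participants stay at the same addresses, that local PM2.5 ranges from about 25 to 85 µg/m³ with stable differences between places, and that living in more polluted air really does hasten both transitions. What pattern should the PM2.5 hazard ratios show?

Let's draw three boxes, for healthy, one disease and two or more, with an arrow for each step. The model estimates how the rate along each arrow changes with PM2.5. Because people stay put and differences between places persist, the previous year's average should rank their long-term exposure well, and a 60 µg/m³ range gives us plenty of contrast.

We might first worry about calendar time, since Chinese air quality has changed while cohorts like this have aged. Falling pollution alongside rising disease could make PM2.5 look protective. But we adjust for wave, which absorbs the shared trend and leaves the stable geographical contrast to inform the estimate.

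Next, we should consider what happens to the effect after adjustment. If our physiological covariates include blood pressure or glucose, we remove some of the pathway through which pollution acts. To erase the association, those occasional measurements would need to capture nearly all of that pathway, so partial attenuation is more likely. Fitting the model with and without them will show how much.

Finally, the eight regions also differ in diet, diagnosis and survival. Those differences could shift the estimates either way, but reversing them would require a bias aligned with pollution and stronger than its real effect after adjustment. Nothing you describe points to that.

We should therefore expect hazard ratios above 1 for both transitions, from health to one disease and from one disease to two or more. They may look modest per unit while adding up across the range. Purely as an illustration, 1.10 per 10 µg/m³ becomes about 1.8 between 25 and 85. Your assumptions do not tell us which ratio will be larger. The transition with fewer events, probably the second, will have the wider interval, which could include 1 despite a real effect.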